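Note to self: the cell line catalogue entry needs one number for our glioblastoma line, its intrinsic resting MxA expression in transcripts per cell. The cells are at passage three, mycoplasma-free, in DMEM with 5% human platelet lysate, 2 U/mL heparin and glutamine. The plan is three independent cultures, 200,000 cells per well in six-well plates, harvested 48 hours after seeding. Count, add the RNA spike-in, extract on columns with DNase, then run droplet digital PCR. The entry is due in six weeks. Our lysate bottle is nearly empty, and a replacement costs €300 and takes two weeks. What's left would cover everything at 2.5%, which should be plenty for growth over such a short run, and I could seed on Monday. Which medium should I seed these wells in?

Growth is unlikely to decide this, since 2.5% lysate may well support the cells for 48 hours. Mycoplasma has been excluded, DNase deals with genomic DNA, and the count and spike-in support a figure per cell. Heparin can inhibit PCR, but washing and column extraction reduce carryover, and the spike-in should expose substantial inhibition.

Halving the supplement just before measuring a resting state is less comfortable, which suggests buying another bottle and staying at 5%. That would give the right answer, however, only if lysate is a neutral background for MxA. Its use as a serum substitute rests mainly on its ability to support growth. MxA is a sensitive reporter of type I and type III interferon, and human platelet lysate contains donor cytokines and platelet contents that can act on human cells. It could supply a little interferon or provoke the cells to make their own. Induction by this bottle is only a risk, but it would make the result a property of the medium and lot, while the entry claims a property of the line. Three cultures sharing that medium would agree and reveal nothing.

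Neither concentration resolves this. A response could persist at 2.5%, and a new bottle could simply bring a different level of stimulation. Dropping the supplement altogether on Monday would introduce starvation and might leave earlier induction still decaying. Fetal bovine serum is not inert either, but it is a conventional reference for resting expression and removes the human donor material. Six weeks leaves room for about two weeks of adaptation, followed by the assay and a repeat if necessary.

The catalogue wells should be seeded in DMEM with 10% fetal bovine serum, glutamine and unchanged heparin, after that adaptation, with the medium stated beside the number. The remaining lysate is best spent on a small set of wells at the usual 5% on Monday, harvested at 48 hours and frozen for assay alongside them, to show whether the value depends on the medium. Confidence is fairly high that this is the more defensible baseline, although it remains unknown whether the lysate raises MxA at all.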